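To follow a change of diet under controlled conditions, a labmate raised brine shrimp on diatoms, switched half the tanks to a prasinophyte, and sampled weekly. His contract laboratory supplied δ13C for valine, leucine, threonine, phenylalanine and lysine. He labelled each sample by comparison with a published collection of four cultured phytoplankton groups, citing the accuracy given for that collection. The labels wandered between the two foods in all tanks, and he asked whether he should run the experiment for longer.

More weeks will not help if the measurements cannot tell the foods apart. The accuracy he cites applies to a panel that includes isoleucine. Without it, diatoms and prasinophytes overlap, and even complete tissue turnover could leave the labels wandering. Lysine is the measurement he could have spared, since these two groups, dinoflagellates and raphidophytes all separate without it.

I recommend a check before any further rearing. Take the reference cultures with all six amino acids, then with only his five. Within each version, subtract each sample's mean from its values and remove one of the resulting columns. Fit a linear discriminant classifier and compare the leave-one-out confusion between his two foods, whatever the total accuracy says.

If that confusion rises without isoleucine, he should have it measured in the stored shrimp and recentre everything on six. He should also submit both feeds, because a pattern from one library may not hold for his strains. Until then, he can plot each centred amino acid over time in switched and control tanks.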